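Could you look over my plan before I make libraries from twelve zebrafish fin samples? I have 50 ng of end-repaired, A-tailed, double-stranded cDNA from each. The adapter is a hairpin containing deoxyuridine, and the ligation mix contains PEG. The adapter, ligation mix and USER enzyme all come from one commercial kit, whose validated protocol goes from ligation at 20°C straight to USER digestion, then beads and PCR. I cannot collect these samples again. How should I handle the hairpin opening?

Add the USER enzyme directly to the finished ligation, using the volume, temperature and time in the kit manual. Then carry out the specified bead cleanup and choose the PCR cycle number recommended for your input.

There is a similar workflow in which direct addition fails. When a deoxyuridine hairpin is joined to single-stranded cDNA with T4 DNA ligase and PEG, and the reaction is then heat-inactivated, Thermolabile USER II opens only about a tenth of the ligated product. That reaction needs column purification and fresh buffer before digestion, even though free adapter cuts well in ligation buffer.

You are using a matched set of reagents validated for direct addition, on the double-stranded material they were designed for. The problem in that other workflow gives you no reason to change yours. An extra column would cost material and time with no expected gain. Keep the supplied adapter and buffers, avoid adding a heating step of your own, and check the final libraries for size, yield and adapter dimers as usual.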